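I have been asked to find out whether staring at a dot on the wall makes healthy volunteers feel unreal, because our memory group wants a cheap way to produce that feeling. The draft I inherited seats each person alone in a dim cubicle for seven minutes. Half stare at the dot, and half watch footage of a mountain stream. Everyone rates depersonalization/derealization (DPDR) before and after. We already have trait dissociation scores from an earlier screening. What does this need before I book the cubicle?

A quick comparison of these groups could make me discard an induction that works. Passively watching scenery alone in low light can itself raise DPDR in people with average or high trait dissociation. If both groups drift into detachment, subtracting one from the other removes part of the effect I want.

So my main change is to give the controls something to think about. I will display a factual article on the history of pottery, keep the cubicle, lighting and seven minutes identical, and ask them to read until told to stop. The stream can stay only as a third arm.

I will score absorption separately, since reading can raise it too. Then I will fit condition × time × trait with a random intercept per person, comparing reading with the other arms first and stream with dot second.

Support for reading is still slim, so I must estimate the readers' own DPDR change at low, average and high trait scores. If it climbs, similar group scores will not tell me that the dot does nothing.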